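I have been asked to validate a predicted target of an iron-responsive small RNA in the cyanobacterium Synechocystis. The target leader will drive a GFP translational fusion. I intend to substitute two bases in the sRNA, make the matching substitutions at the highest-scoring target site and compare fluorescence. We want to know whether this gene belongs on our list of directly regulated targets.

Before ordering primers, I should decide what a failed rescue would mean. It would not justify striking the gene off. In E. coli, one OxyS mutant overexpressed from a plasmid represses a nusG translational reporter only when two matching sites are both compensated, although the pairing is direct. Whether that carries over to Synechocystis is unknown, but checking costs only two more reporters.

So if rescue fails, I will first confirm that my mutant sRNA accumulates, and redesign it if it does not. Then I will look nearby, upstream of the ribosome-binding site too, for another match to the stretch I changed. Given one, I will test unaltered, first-site, second-site and combined reporters, each with empty vector, wild-type and mutant sRNA. Fold repression will be each reporter's own empty-vector fluorescence divided by its fluorescence with sRNA, because the substitutions can move the baseline.

If nothing switches, I will mark the gene unresolved and try different bases at the top site. If any altered reporter answers only to the mutant, and the unaltered one only to wild-type, the gene goes on the list.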